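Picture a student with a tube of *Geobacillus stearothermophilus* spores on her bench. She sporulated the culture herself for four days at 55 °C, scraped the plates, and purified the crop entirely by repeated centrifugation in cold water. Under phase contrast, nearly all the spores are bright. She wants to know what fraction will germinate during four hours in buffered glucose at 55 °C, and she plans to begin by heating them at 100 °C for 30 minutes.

Heat activation is the usual first step, and its flaw appears when spores of this genus have already been purified in ethanol. Either treatment activates them, but ethanol followed by heat leaves germination in sugar at about 5% or less. So we ask how her crop was cleaned. She prepared it herself using only water, which means that problem cannot arise, and her spores still need activating. She should heat them as planned, cool them on ice, add the glucose, and count dark and grey spores at zero and four hours.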